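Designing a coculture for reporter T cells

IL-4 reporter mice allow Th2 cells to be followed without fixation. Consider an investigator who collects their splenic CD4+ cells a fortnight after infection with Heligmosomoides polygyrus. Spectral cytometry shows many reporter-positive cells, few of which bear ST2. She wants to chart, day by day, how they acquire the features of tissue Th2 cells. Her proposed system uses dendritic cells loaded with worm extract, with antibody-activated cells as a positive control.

Both arms stimulate the T cell receptor, whereas cells primed in the animal now require a tissue cue. Parasite antigen yields ST2-negative cells. Anti-CD3/CD28 does much the same, and even with IL-33 added, ST2+ cells remain rarer and fewer than they would be without the antibodies. The intended positive control is therefore a negative one.

Replace the coculture with total CD4+ cells alone. Seed uncoated 12-well plates with 0.6 million cells in 1.2 mL of complete RPMI containing 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Neither IL-4 nor IFN-γ blockade is required. For a larger harvest, IL-25 and TSLP must be added together, each at 25 ng/mL, although the product is less fully characterized.

Sample replicate wells over five days, expecting ST2 to accumulate until about half the reporter-positive cells express it. Count GATA3+ST2+FOXP3− cells against an IL-2-only control, and confirm secreted amphiregulin and rising CCR8. The approach rests on this one infection model, and the cells resemble tissue residents without being proven to settle in tissue.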